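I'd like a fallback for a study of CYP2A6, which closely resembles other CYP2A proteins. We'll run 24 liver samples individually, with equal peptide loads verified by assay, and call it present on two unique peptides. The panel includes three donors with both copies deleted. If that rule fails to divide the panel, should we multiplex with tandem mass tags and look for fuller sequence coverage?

Uneven loading would be most people's first suspect, but you are measuring that. The weakness is that both plans tally detections without weighing them. Where a target's signal can turn up faintly in the wrong place, an echo earns the same tick as its source.

In separate runs, your deletion donors may show several unique peptides, conceivably from carryover or misidentified relatives. Multiplexing them with positives can make them look almost completely covered, an effect attributed to co-isolation and reporter interference. Your fallback could then seem to confirm that everyone has CYP2A6.

Go back to the individual runs and score coverage jointly with abundance. Use only CYP2A6-exclusive peptides, expressing each liver's coverage relative to the residues they reach across the panel. Plot this against mean counts for a non-overlapping set, and look for a gap. Fragmentary, faint signal like that of any background in your deletion donors means probable absence, however many peptides are named. Presence requires substantial signal along nearly the whole region.

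If you do multiplex, drop coverage as a criterion, include deletion donors in each batch and compare peptide intensities with theirs. Either way, confirm representative calls by sequencing, since very low expression can resemble deletion.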